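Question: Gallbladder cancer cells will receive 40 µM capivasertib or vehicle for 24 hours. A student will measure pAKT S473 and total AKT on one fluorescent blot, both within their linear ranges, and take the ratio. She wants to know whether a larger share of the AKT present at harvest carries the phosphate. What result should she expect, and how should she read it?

Model answer: The denominator is a protein that treatment may change, and a day of capivasertib can indeed lower total AKT. This misleads when the denominator stands in for the amount of sample, as in judging loading or pAKT per cell.

Her question, however, concerns the share of existing molecules, for which total AKT is the denominator by definition. If AKT halves while pAKT holds steady, that share really has doubled.

She should expect a higher ratio, because capivasertib usually increases S473 phosphorylation while keeping the kinase inactive. She can use pAKT/total AKT as planned, reporting the fold change in phosphorylated share relative to vehicle.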